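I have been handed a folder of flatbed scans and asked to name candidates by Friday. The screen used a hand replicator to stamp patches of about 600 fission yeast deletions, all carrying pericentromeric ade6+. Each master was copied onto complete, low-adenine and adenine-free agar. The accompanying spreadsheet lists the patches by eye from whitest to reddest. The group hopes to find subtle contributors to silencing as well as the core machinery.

The adenine-free scans are what matter here, and nobody has scored them. The spreadsheet's whitest entries are probably sound, but for subtler defects I expect moderately growing patches to hold about four times the proportion of known silencing genes that pink ones do. I will label growth heavy, moderate, faintly above wild type or wild type, then submit every heavy and moderate patch. Redness will disqualify nothing, and pinkness will earn nothing. Since this advantage is not widely tested, I will also tally the known-gene fraction per class for both readouts.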